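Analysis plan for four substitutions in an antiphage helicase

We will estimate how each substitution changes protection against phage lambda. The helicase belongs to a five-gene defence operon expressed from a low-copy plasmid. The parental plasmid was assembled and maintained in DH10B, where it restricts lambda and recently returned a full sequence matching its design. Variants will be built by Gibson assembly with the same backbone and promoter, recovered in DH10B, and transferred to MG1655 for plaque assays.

Recovery in a cloning strain becomes a problem when that strain cannot maintain an active defence operon, so that the clones obtained carry inactivating mutations. Here the parental operon is already intact and functional in DH10B under the same expression conditions. Construction will therefore proceed in DH10B as proposed.

Each variant will enter the analysis once routine whole-plasmid sequencing confirms that it contains only the intended substitution. After transfer to MG1655, the four variants will be assayed together with the parental operon, the empty vector and a helicase deletion. At least three biological replicates will be used for every strain.

Within each replicate, fold protection will be calculated as the lambda titre on the empty-vector lawn divided by the titre on the test lawn. We will log-transform these ratios and report their means with confidence intervals, along with each variant's difference from the parent. Lawns without plaques will give a lower bound based on the detection limit. A verified variant that behaves like the deletion will be interpreted as having lost defence through its substitution.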